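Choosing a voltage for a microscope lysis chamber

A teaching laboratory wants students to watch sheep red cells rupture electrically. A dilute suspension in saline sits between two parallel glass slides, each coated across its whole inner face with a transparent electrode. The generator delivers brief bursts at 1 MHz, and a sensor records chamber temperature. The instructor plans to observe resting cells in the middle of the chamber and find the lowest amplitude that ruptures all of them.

Go ahead with the stationary test. Apply a fixed burst, count intact cells, and increase the amplitude stepwise with fresh samples until none remain. Allow cooling between bursts, reject runs nearing 50 °C, and report the gap and burst duration.

Flow becomes necessary when interdigitated electrodes share one surface in saline, because negative dielectrophoresis then shelters resting cells over the weak-field electrode centres. Here, continuous facing electrodes produce a uniform field. There is no weak region for cells to retreat to, so watching them at rest gives the threshold required.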